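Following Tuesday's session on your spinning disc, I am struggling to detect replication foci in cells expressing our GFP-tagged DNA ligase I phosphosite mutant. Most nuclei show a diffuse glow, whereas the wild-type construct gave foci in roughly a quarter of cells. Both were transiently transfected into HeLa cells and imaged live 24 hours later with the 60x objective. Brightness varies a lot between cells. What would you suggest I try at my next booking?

Try lower expression first, because excess free GFP-ligase easily hides foci. The mutant may also have a real targeting defect or reduce the number of cells in S phase, and you can test all three in one booking.

- Transfect a fifth to a tenth as much plasmid, made up with empty vector, and image at 24 and 48 hours. Choose the dimmest usable cells and compare constructs at matched nuclear intensity.
- Include a little mCherry-PCNA to identify replicating cells. Diffuse ligase in a dim nucleus with clear PCNA foci suggests poor recruitment, while few cells with PCNA foci suggests a cell cycle effect.
- Use the highest numerical aperture available, starting with 200 to 300 ms exposures and 0.3 to 0.5 µm steps. Avoid saturation and inspect single planes, since projections can bury faint foci.
- Bring a fixed backup, pulsed with 10 µM EdU for 15 minutes. Before fixing, extract half the samples in cold CSK buffer with 0.1% Triton for one to two minutes to remove free protein, checking that wild-type foci survive. Use anti-GFP afterwards, as click chemistry quenches GFP.

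Aim for about 50 S phase cells per construct. If the mutant stays diffuse where equally dim wild type forms foci, that is probably your phenotype. Run an anti-GFP blot beforehand to exclude cleaved GFP, which gives the same glow.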